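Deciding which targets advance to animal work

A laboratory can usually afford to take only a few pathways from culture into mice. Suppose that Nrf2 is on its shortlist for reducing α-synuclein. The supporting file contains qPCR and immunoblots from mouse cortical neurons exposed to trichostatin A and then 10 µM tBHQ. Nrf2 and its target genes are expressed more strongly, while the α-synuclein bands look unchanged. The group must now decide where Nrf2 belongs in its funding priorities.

Before ranking the pathway, compare activators for neuronal stress at equal Nrf2 activation. Expose separate astrocyte and astrocyte-free neuronal cultures for 8 hours to tBHQ (1, 10 and 50 µM) or CDDO-TFEA (5, 50 and 250 nM). Pair doses by astrocyte Srxn1 induction, then retain an effective one that neither raises neuronal Jun nor reduces survival at 24–48 hours. This generally favours 250 nM CDDO-TFEA.

The existing file cannot justify dropping Nrf2, because target induction says nothing about a compound's side effects. At 10 µM, tBHQ already stresses neurons, and that stress may promote enough aggregation to conceal a benefit. The mechanism remains a hypothesis.

Repeat the test with 1 µM trichostatin A for 8 hours followed by the retained activator for 24 hours, including single-drug and Nrf2-knockout controls. With CDDO-TFEA, expect aggregate staining in fibril-seeded neurons to fall by about half. Base the ranking on this repeat, remembering that success in brief embryonic cultures does not establish efficacy in dopaminergic neurons or living mice.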